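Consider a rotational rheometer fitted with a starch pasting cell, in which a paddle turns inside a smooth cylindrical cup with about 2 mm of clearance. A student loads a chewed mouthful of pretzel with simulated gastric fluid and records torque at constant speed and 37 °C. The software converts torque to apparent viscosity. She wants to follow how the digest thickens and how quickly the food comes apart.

Torque represents the digest only if the contents mix. A cohesive lump travelling with the paddle barely deforms, so it persists. Breaking it requires an opposing force, which a smooth wall scarcely supplies. Therefore, keep the full paddle and add three thin, evenly spaced vertical wall baffles, leaving about 1 mm of clearance. Fragments catching there should briefly raise the torque, so unsmoothed spikes record disintegration qualitatively, while the baseline gives comparative viscosity. This gap is borrowed from the Rapid Visco Analyser, so check free rotation and actual breakup by eye.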